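Things with different working ranges can't all be at their best under one set of conditions, so a uniform test can mistake a mismatch for a defect.

The DNA repair enzyme APE1 readily cuts sites that lack a base, but in its standard buffer it barely touches those with a peptide attached. They appear resistant. With less magnesium and slight acidity, it slowly cuts them, for unknown reasons.

Lung cells made from stem cells suffer in a comparable way. Cultured with the fibroblasts that donor-derived cells depend on, they shed their characteristic markers, and seem less like the real thing than they otherwise would.

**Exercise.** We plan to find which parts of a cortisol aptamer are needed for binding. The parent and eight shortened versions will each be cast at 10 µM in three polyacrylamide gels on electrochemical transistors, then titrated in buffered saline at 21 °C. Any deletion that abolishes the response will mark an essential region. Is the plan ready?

**Solution.** The shortened versions stand where the modified DNA sites and derived cells stood, and 21 °C is their common buffer or dish. Trimming DNA can change its folding stability, so a temperature that suits the parent may not suit them.

These transistors evidently detect neutral cortisol through capacitance changes as the DNA refolds. The signal can vanish or reverse with temperature while binding remains, probably because that refolding changes. Whether trimming shifts the silent range needs checking, but if it does, dispensable regions will be labelled essential.

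Revise the plan to test every version, with nonspecific DNA controls, at 21, 25 and 35 °C. Use a fresh, stable blank at each, and count a response of either sign. Since your question concerns binding itself, call a region essential only when calorimetry also shows that binding is lost.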